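When does a blank mean that I've left something out? I've been reading about a nanobody that ignores histones H2A and H2B separately but binds the pair. Testing purified proteins one at a time excludes its real target, and the cure is to offer the partners together.

Then there's gephyrin, a synaptic scaffold. Its purified trimers and their partner collybistin leave a sizing column separately unless brain lipids are added, probably because assembly needs a self-contact that trimers suppress. Both blanks come from preparations too spare to support the interaction.

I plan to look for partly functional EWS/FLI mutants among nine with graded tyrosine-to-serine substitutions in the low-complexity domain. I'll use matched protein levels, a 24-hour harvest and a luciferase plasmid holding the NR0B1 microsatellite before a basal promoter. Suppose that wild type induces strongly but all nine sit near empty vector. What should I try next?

My reporter is spare in a similar way. The repeat stands alone, like one histone, and the promoter's other occupants are absent, like the lipids. If weakened mutants rely on them, I'd abandon exactly the intermediates I want.

That reliance is unproven, but at least one EWS mutant is nearly silent on the isolated repeat, matches wild type on the native promoter, and has partial endogenous activity. Changing repeat length doesn't restore strong activation, so I won't start there.

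I'll clone about 1.6 kb of NR0B1 promoter, including the repeat and start site, and rerun all nine on both reporters with wild type, empty vector and an EWS-domain deletion. Then I'll test representatives, negatives included, for rescue after EWS/FLI depletion. None gets marked inactive on the isolated repeat's evidence alone.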